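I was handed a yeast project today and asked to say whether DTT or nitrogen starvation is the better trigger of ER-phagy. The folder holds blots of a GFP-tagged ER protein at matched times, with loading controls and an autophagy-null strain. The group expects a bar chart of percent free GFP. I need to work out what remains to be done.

GFP is freed only if vacuolar proteases work, and DTT can inhibit them. My chart could therefore put the treatments in the wrong order, and none of these controls would warn me. I need a measure that requires no digestion.

If this is fission yeast, I'll use fusion-defective fsc1Δ cells and count autophagosomes enclosing membrane rings by electron microscopy, covering over 50 cells per condition. If it's budding yeast, DTT sends ER into vacuoles without autophagosomes, so I'll image the vacuolar share of cellular GFP above untreated levels. I'll report cleavage separately.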